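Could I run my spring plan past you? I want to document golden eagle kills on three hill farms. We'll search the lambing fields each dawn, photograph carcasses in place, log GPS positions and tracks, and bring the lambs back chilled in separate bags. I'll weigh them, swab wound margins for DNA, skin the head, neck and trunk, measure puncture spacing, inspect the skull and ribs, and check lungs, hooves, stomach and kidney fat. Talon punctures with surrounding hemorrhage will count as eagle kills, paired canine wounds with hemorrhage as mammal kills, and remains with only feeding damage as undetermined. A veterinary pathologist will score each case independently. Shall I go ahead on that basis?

Consider what can happen to a lamb between one dawn search and the next. It may be killed outright, or die of cold or hunger and then be scavenged. An eagle could leave punctures and DNA in either case, so we need evidence that the heart was beating when the talons went in. Requiring surrounding hemorrhage provides that, and skinning exposes bruising hidden by fleece. Blood settling after death can discolor tissue, but a pathologist can usually distinguish that from bleeding centered on a puncture track.

Next, the lamb might have been alive but already failing. That would still be an eagle kill, though perhaps not an extra loss to the farmer. The lungs, hooves, stomach and kidney fat tell us whether it breathed, walked, fed and had reserves, so we already have what we need to describe its condition.

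A fox might also kill it before an eagle feeds, or the reverse. Puncture spacing, skull and rib damage, tracks and which wounds bled help us order those events. DNA could come from either visitor, but it does not define a kill in your scheme. Daily collection, chilling and separate bags limit decay and transfer between carcasses. Where feeding has destroyed the decisive tissue, the undetermined category keeps us from guessing.

Finally, a small lamb may be carried away and never found. That would undermine an estimate of total losses or the share due to eagles, but your aim is to document kills, and missing carcasses do not weaken the cases we recover.

I would go ahead as planned. I am fairly confident that these criteria carry little risk of mistaking scavenging for predation. The remaining risk is mainly undercounting, so the result will be a minimum number of confirmed eagle kills on these three farms.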